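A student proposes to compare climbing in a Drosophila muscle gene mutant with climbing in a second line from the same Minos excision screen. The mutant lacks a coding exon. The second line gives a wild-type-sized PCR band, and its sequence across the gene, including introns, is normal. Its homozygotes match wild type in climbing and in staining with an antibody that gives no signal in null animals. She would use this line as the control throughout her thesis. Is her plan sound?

Yes, it is, and I want you to see which evidence makes it so.

Trouble arises when someone chooses a control from the gel alone. A Minos element can excise completely, leave no coding change that sequencing can find, and still yield a line with no detectable protein. A PCR product tells you only about the stretch that was amplified. If you adopted such a line, you could end up comparing one mutant with another and deciding that the gene does nothing.

Our student, however, has the gene's output in front of her. The protein is present at its normal level, measured with an antibody whose signal disappears in a null. She is looking at homozygotes, so no wild-type chromosome is covering a defect. The flies climb normally, and the sequence is normal too. An excision line with normal sequence, protein and phenotype is a proper control, and there is no suspected mutant here to put through complementation tests.

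She should run her age-matched climbing comparisons with this line as planned.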